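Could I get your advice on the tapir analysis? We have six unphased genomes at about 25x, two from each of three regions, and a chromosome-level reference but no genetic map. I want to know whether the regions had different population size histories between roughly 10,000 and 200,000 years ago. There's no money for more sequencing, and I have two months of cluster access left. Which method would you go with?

I'd use PSMC on each genome. It needs neither phasing nor a genetic map, 25x is ample, and two animals per region give you replication. Expect a week or two of work.

1. Call autosomal genotypes with base and mapping quality of at least 20 and 30 respectively. Mask repeats and sites below 10x or above twice the mean depth.
2. Run with -N25 -t15 -r5 and each of three -p patterns: "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". Splitting the first window can remove a false recent peak in one genome and create one in another, so choose and report the pattern that minimises extreme single-step spikes for each animal.
3. Run 100 bootstraps per animal with its chosen pattern, as an array job.
4. Scale everything with the same mutation rate and generation time, then show plausible alternatives, since these shift the dates.
5. Trust differences where both animals from a region agree and separate from the others beyond the bootstrap spread, provided they also appear under a shared pattern. Changes in gene flow can also produce these, so describe them as differences in effective size.

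Resolution will be weakest around 10,000 to 20,000 years ago. If that period matters most, add SMC++, which also takes unphased data, though two animals per region will bring only modest gains. MSMC2 across individuals would be better for dating separation, but needs phasing that six genomes won't reliably provide.

Before your access ends, copy off the VCFs, masks and psmcfa files, so you can rerun PSMC on a laptop.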